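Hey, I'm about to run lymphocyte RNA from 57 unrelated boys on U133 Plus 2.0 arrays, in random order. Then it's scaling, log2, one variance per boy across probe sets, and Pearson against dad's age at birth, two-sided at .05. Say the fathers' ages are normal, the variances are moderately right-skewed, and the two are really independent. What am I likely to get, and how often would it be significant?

The main question is whether skewed variances invalidate Pearson's test. A boy with an unusually high variance has extra leverage, and could pull the correlation noticeably if his father happened to be unusually old or young.

However, the usual null distribution holds exactly when the observations are independent and just one variable is normal and independent of the other. Whatever the 57 variances turn out to be, normally distributed paternal ages are equivalent to normal errors in a regression of age on those fixed values. Chance pairings of extreme values are therefore already allowed for, and the skew adds no false positives. Random run order also keeps processing drift from systematically tracking paternal age.

The expected result is a small, non-significant correlation, equally likely to be positive or negative. It is centred on zero with a standard deviation of 1/√56, or about 0.13, so roughly two-thirds of runs would fall within ±0.13. With 55 degrees of freedom, significance requires an absolute correlation above about 0.26. That will happen 5% of the time, or one run in twenty, with no further transformation or rank test needed.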